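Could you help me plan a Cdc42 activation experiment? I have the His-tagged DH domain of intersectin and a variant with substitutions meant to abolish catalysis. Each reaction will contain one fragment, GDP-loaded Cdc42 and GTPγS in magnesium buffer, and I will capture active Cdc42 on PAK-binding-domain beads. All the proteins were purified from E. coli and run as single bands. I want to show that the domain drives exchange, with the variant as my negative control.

Your control is suitable. A dead DH domain needs extra thought when it is expressed in cells, where non-muscle myosin II binds and inhibits Dbl-family exchange factors through that domain. There, the fragment can raise Cdc42-GTP, apparently by displacing endogenous factors from myosin. Your tubes contain neither myosin nor a second exchange factor to release, so the standard comparison applies.

1. Measure the concentration of both fragments and put them in the same buffer. Check by gel filtration that the variant is not aggregated, since a damaged protein would be inactive for the wrong reason.

2. Prepare one Cdc42 master mix and split it among wild type, an equal molar amount of variant, and buffer alone. The buffer reaction measures spontaneous exchange.

3. Prepare separate samples of fully GDP-loaded and fully GTPγS-loaded Cdc42 to define bead background and maximum signal.

4. Start the reactions with excess GTPγS at one temperature. Sample at several early times, because even uncatalyzed reactions eventually catch up.

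5. Move each sample into ice-cold, magnesium-rich binding buffer. Use equal amounts of beads, and keep binding and washing brief and identical.

6. Blot bound and input Cdc42 within the detector's linear range. Divide bound by input, subtract the GDP background, and plot the result against time.

7. Repeat with independent reactions and compare initial slopes. If wild type is faster while the variant tracks buffer, conclude that the domain catalyzes exchange. If the variant exceeds buffer, look for residual activity or wild-type carryover from a shared column.

You need no myosin blots or inhibitors for this. Should you later move into cells, reports of displacement are mixed, so check for it there by comparing both fragments with the tag alone.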